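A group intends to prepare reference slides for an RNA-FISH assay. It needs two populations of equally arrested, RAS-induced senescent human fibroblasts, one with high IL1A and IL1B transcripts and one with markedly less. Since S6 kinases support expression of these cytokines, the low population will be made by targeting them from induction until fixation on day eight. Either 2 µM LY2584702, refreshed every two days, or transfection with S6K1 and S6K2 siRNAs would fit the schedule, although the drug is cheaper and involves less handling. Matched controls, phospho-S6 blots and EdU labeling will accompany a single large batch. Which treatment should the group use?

For slides read cell by cell, a drug has real attractions. It reaches every cell, whereas transfection can leave a bright, untargeted minority, and transfection reagents can themselves disturb inflammatory genes. But the low slides are only useful if the transcripts fall markedly, so much depends on whether this inhibitor is equivalent to losing both kinases.

LY2584702 was developed as an ATP-competitive inhibitor of S6K1, with reduced S6 phosphorylation as the usual sign that it works. You need something further downstream: suppression of two cytokines through eight days of continuous RAS signaling, with S6K2 also present. At 2 µM it may inhibit S6K2 as well, but its potency against S6K1 does not establish that coverage is sufficient. It also leaves both proteins in place, and knowing that they support cytokine expression does not tell you that partial catalytic inhibition will remove that support. Because IL-1 signaling reinforces its own expression, modest residual activity could be enough to keep the transcripts high.

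The planned measurements would not settle this. Phospho-S6 could fall convincingly and EdU could show equal arrest while IL1A and IL1B remained too abundant for a low reference. With a single large batch, that risk outweighs the saving in reagents and handling.

The usual objection to siRNA, that it fades within days, comes mainly from dividing cultures, where growth dilutes it. These fibroblasts stop dividing after the first few days, so knockdown has a good chance of lasting to day eight. A matched nontargeting transfection accounts for reagent effects, and a minority of bright cells is tolerable when you need a clearly lower population. Escape from arrest is possible with either treatment, and EdU already covers it.

I would use the combined S6K1 and S6K2 siRNAs. The drug might work, but it requires the extra assumption. Since neither route guarantees the size of the drop, measure IL1A and IL1B by qPCR in sister wells at fixation. Release the slides if both are markedly lower, and otherwise withhold them and rework the knockdown.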